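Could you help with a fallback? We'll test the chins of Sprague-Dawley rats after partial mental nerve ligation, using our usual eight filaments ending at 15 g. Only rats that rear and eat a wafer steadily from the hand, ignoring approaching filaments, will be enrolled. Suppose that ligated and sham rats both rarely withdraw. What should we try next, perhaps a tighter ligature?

Curiosity about the filament is the familiar nuisance, but your enrolment rule deals with that.

Look instead at a test tuned to strong responders, which can give weaker ones a flat zero. A weakened bacterial CRISPR defence can seem dead against phage, probably because that test demands too much, while still rejecting plasmids.

Likewise, a paw-strength series asks more sensitivity than these chins usually have. You could abandon an operation whose effect lay entirely above your strongest filament.

Change the forces before the surgery. Rats eating from the fingers have average chin thresholds of roughly 16–32 g, so add 26, 33 and 40 g, and confirm that three baselines fall within range. Don't celebrate a side difference alone: after nerve constriction, the uninjured side's threshold can rise and imitate hypersensitivity, although partial ligation isn't known to do this. Look for a fall from the injured side's own baseline, relative to shams, accepting that there may be none.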